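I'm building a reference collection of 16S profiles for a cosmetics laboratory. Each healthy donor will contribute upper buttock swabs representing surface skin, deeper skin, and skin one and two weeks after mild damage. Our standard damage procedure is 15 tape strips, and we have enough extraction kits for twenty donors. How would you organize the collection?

Bacterial DNA runs out at around 15 strips there, so swabbing freshly damaged skin would probably fill your "deeper" category with contaminants. Collect that sample at about 10 strips. Give every reference depth, including the surface, its own patch on one buttock. On the other, create two 15-strip wounds, swabbing one after a week and the second after two weeks. Experience elsewhere is mixed, so before recruiting, run a qPCR depth series and reduce the reference count if 10 strips does not clearly exceed your blanks.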